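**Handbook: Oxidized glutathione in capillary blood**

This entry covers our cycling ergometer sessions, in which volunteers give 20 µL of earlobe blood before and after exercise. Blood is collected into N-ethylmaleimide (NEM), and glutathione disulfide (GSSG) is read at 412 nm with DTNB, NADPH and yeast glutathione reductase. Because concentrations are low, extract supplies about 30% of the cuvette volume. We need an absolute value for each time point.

Most people would first remove the NEM with dichloromethane and calibrate against GSSG in buffer. Expect results about twofold low that way, probably because dissolved solvent inhibits the reductase. Matched standards fix the bias but leave the signal halved, and chloroform and ethyl acetate are worse. Use 1-octanol, which hardly enters water and keeps about 95% of the rate.

1. Dilute blood tenfold at once in hypotonic buffer containing 2–2.5 mM NEM to prevent artificial oxidation. Wait only two minutes, since NEM slowly modifies GSSG.
2. Add trichloroacetic acid to 1.5–2% and centrifuge. Precipitating acids inhibit even after neutralization, but this one is comparatively mild.
3. Shake 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the **upper** layer.
4. Repeat twice, because NEM also inhibits the enzyme. The fraction left after n washes is about 0.2ⁿ, so 2 mM becomes 16 µM. No evaporation is required.
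5. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base to neutralize it. Confirm the pH on a mock extract.
6. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final, and record for two minutes. Hold everything at one temperature, since each degree changes the rate by several percent.
7. Subtract the blank slope, because the enzyme slowly reduces DTNB itself. Divide by the calibration slope of identically processed standards, then correct for dilution or normalize to hemoglobin.

The evidence on solvents is limited, so compare a processed standard with GSSG in buffer. If it lags badly, test acid alone, acid plus solvent, and then both with NEM. Check linearity with every enzyme lot, and aim for a lowest standard at least three times as fast as the blank.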